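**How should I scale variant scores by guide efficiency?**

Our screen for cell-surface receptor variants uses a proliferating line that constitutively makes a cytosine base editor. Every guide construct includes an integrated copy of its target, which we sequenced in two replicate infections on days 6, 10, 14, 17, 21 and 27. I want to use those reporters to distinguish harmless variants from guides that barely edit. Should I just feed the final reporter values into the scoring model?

**Best answer**

Check the trajectory first, or you may label working guides inactive. Edits persist, but their share of the culture can drop and vary between replicates from around day 21, possibly through outgrowth of low-activity cells. High coverage cannot stop selection.

Graph average editing at positions 4–8 for each date. Keep consecutive dates near the peak that correlate well with each other and across infections. Start from days 10–17, a range supported in just one line, and add later dates only if they remain stable. Within each infection, calculate summed edited reads / summed total reads per guide and position, and base your scaling on that.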